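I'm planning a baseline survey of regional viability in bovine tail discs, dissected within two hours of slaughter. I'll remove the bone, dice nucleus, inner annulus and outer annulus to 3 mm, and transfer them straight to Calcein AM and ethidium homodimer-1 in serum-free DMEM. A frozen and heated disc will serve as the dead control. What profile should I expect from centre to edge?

Your dyes face a different journey in each region, and whatever obstructs delivery can make responsive cells seem silent. People studying lipid transfer meet this when they separate cells with a fine-pored membrane: transfer can vanish although unfiltered medium transmits it, possibly because large carriers are held back.

Your obstacle would be the closely woven outer annulus, though it needn't act by sieving. You may well see a living centre inside an apparently dead rim, and take that for biology.

Specifically, calcein can fail to show live outer annulus cells even after dicing, probably because the lipophilic dye penetrates badly. Ethidium goes on marking dead cells, leaving healthy tissue at around 3% viable. Put the pieces in Collagenase P, 1 mg/mL, for 1 hour at 37°C first, and expect around 90%. Your dead control will look correct with or without this step. Treat these fresh discs as live controls, check that every region clears roughly 85%, and include such a set in each later experiment.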